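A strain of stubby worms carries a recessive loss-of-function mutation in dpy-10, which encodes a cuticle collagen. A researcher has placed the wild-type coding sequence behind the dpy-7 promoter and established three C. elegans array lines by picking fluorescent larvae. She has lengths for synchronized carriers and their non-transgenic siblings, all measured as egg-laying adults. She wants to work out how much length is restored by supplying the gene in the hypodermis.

Start with what produces a length difference. Siblings share a mutation and a plate, but only some inherit the array. Call the non-carriers' mean length S and the carriers' mean T. The array's effect is T − S, so its percentage gain is 100 × (T / S − 1).

That gain depends on enough product reaching the right cells when they need it. A zero can therefore reflect an unsuitable promoter even in the correct tissue. This matters for Smads, which may fail to rescue from dpy-7 or rol-6 promoters, possibly because collagen transcription cycles with the molts. For a Smad, one would start with elt-3 and test combinations with pharyngeal drivers. The timing explanation is untested and laboratories' results vary, so that choice would need a side-by-side check.

Here, however, the product is itself a cuticle collagen. It is needed when cuticle is being made, which is when the dpy-7 promoter is active. The usual driver therefore fits.

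She should keep her lines, calculate the gain for each, and compare it with rescue from dpy-10's own promoter. Consistent gains show that hypodermal expression restores length.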